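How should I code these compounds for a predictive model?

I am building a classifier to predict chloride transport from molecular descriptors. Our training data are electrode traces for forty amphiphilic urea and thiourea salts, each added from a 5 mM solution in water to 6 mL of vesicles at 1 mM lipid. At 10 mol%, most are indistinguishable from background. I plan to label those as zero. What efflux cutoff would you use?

Retest the zeros from DMSO before choosing a cutoff. Salts that self-associate can transport from a DMSO stock while looking inactive from plain water, so your model could learn delivery behavior and steer you away from real carriers.

Prepare 5 mM stocks in neat DMSO, including the positives so that all labels share one protocol. Add them undiluted to stirred vesicles. Use volume = (mol%/100) × lipid concentration × suspension volume / stock concentration, which gives you 120 µL at 10 mol%. Then increase the volume, because half-release may take over 15 mol%. Stop when matched DMSO blanks become leaky. Assign zero only if efflux stays within the blanks' replicate scatter across that range.

This solvent effect may not hold for your library. Reports are mixed, and it is unclear why some compounds that fail from water by electrode perform similarly from 95:5 water/ethanol and DMSO in pH-gradient assays. Try a subset from all three solvents with the same assay, dose and vesicle batch, and publish stock solvent and concentration alongside every label.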